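How neutral is a neutral control? Researchers testing whether short sequences suppress an RNA splice site often compare them with a published inactive insert. That insert can contain an overlooked motif that suppresses the site too, making real suppressors look idle. Any reference that shares the activity being sought can conceal it.

**Exercise.**

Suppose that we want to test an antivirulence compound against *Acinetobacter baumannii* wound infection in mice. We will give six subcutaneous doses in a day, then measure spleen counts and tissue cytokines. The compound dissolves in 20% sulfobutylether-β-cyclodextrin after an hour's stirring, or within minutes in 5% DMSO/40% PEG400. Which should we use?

**Solution.** Either choice makes a concentrated additive our reference, and if that reference already improves the outcome, the treatment has less to show. The vehicle stands where the insert stood, and protection replaces suppression. We risk discarding a good compound. However, a better insert repairs the splicing comparison, whereas our vehicle travels with the drug. No matched control can recover a benefit that it has masked.

Start with the cyclodextrin, because inactivity matters more than easy dissolution. PEG400 inhibits *Pseudomonas aeruginosa* at ordinary formulation strengths, and in burned mice infected with that organism, the DMSO/PEG400 mixture can reduce organ counts and inflammation even when injected elsewhere. For *Acinetobacter* this is only a suspicion, and cyclodextrin needs checking too.

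Grow your strain with the vehicle and in medium alone, keeping nutrients equal, and look for even modest slowing. Then give infected mice six doses of vehicle or equal-volume saline. Proceed if their counts and cytokines differ little relative to the benefit you expect, and retain both groups in the main study.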